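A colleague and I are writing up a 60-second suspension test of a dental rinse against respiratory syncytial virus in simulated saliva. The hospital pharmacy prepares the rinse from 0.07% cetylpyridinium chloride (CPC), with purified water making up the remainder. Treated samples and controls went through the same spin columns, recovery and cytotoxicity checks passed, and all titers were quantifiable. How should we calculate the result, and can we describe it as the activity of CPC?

The usual first move is to calculate log10(control titer / treated titer) and credit the reduction to CPC, and here that is correct. Such attribution goes wrong when a product contains ingredients that suppress its active, as benzoate can with CPC. You would then have to test the active separately and add those ingredients back. Your pharmacy uses just CPC and water, so you have already tested it alone. Report the mean reduction and its spread, stating the final CPC concentration, virus, saliva conditions and 60-second contact time.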